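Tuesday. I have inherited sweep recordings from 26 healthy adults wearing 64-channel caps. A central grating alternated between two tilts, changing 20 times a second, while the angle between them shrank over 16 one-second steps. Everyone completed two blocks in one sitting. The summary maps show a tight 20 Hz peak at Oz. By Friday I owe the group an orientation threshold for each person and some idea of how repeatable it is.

These thresholds will be decided where the response sinks into the background, so I need to get that background down. I am tempted by the whole-head average because it preserves amplitude, but it also preserves the activity that occipital electrodes share. With a peak this tight, subtracting the neighborhood should cost proportionally less signal than noise.

I'll fix bad channels, then take (Oz + O1 + O2 + POz + Iz)/5 away from every channel. That is roughly a Laplacian. Having Oz inside it merely scales Oz's result by 0.8, which drops out of z.

Next I'll average trials per step, transform, and score 20 Hz against the mean and standard deviation of 13–18 and 22–27 Hz. Each person gets the single electrode with the best mean z over the eight largest angles. Going toward smaller angles, the threshold is the last nonsignificant step with at least three of its four predecessors above 2.33.

I can't promise a gain, so I'll calculate between-block ICC(3,1) under both references. Friday's figure will describe one sitting only.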